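Can a drug block its target and still push a measurement the wrong way? In mouse heart cells, the late sodium current lengthens each electrical impulse. Ranolazine inhibits that current, yet makes the impulse longer still, probably by acting on other, unidentified currents. A more selective blocker, eleclazine, gives the expected shortening. A measurement reports the sum of a drug's actions, and an unintended one can outweigh the intended one.

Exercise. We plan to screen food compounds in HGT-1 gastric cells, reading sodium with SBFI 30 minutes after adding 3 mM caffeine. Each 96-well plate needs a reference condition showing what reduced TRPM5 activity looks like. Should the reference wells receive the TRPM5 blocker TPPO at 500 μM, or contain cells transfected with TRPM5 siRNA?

Solution. The first option equates adding a drug with losing its target, although anything else the drug disturbs will reach the same readout. TPPO corresponds to ranolazine, and the sodium signal to impulse length. The analogy cannot supply the direction, but in these cells the signal is known to go up. The reference would thus point away from true inhibition, and we might discard a working assay.

At 500 μM, TPPO alone raises the signal about as much as caffeine, and together they give roughly double, possibly through other channels. TRPM5 knockdown, by contrast, removes most of caffeine's effect. Unlike the heart example, the obvious change of drug won't help, since nicotine lowers resting sodium.

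Choose siRNA, with mock and non-targeting controls, and verify silencing by qPCR. Give each group vehicle and caffeine, six wells apiece, and calculate R(caffeine)/R(vehicle) − 1 from the fluorescence ratios. Establish the reference over at least four independent experiments, expecting a response about 50–80% below control.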